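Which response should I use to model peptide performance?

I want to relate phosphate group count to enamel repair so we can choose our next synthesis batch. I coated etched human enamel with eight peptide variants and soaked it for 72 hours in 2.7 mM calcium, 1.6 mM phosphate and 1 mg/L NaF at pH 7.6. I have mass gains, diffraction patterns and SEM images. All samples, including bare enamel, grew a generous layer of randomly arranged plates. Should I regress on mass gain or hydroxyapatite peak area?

Mineral deposited from such a supersaturated buffer can accumulate whatever is on the enamel, probably through spontaneous precipitation. Your bare samples point that way. Mass and peak area both count disordered deposits, so either regression could steer you away from a good peptide. Trace fluoride does not guarantee alignment.

Get a new response variable before ordering anything:

1. Switch to artificial saliva and record its ingredients. Hold some without enamel at 37 °C for a day. If sediment forms or extinction at 405 nm rises, reduce calcium, phosphate or pH and check again.
2. Confirm that bare enamel and an unphosphorylated peptide collect little mineral in it.
3. Run all variants with daily changes, sampling around days three and six.
4. Look for aligned crystals continuing from the enamel in cross-section.
5. Measure hardness by nanoindentation and model recovery, (treated − etched)/(sound − etched).

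Support for these conditions is limited to one peptide family in vitro, so treat the timing as provisional. If only coated samples develop a thin ordered layer, give them longer.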